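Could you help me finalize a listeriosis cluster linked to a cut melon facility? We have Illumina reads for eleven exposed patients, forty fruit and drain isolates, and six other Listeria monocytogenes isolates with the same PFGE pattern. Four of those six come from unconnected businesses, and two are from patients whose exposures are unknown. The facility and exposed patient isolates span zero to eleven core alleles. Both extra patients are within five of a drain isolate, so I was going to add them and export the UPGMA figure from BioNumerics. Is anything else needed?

Please hold those two patients as undecided until you know which clade they belong to. The same lineage can reach unconnected businesses, and an unrelated isolate could easily sit five alleles from a group that spans eleven. Your figure could hide this, since UPGMA assumes equal rates and can place a nearby outsider ahead of a divergent true case. Here is what I would do.

1. Keep all forty facility isolates, which reveal the variants the source population shares. Use the four unconnected isolates as controls, and add an outgroup of the same sequence type with a different PFGE pattern.

2. Run assembly-based and assembly-free calling, select the summary calls, and ignore missing loci pairwise. Assembly-based calls are a reasonable fallback. Avoid assembly-free core calls alone, which can misplace a close outsider, possibly because more loci go uncalled.

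3. Switch to neighbor joining and root on the outgroup. This is the most important change, because it lets branches evolve at different rates. A minimum spanning tree may leave the boundary ambiguous.

4. Find the clade containing the facility isolates and exposed patients. Add either extra patient provisionally only if their isolate falls within it, and show allele distances with the tree.

5. Confirm with whole-genome MLST, SNPs or both, even if the picture looks clear. For SNPs, choose a closely related, preferably closed reference, discard variants packed three or more within 1,000 bases, and infer a maximum likelihood tree with bootstraps. Recheck the counts after dropping the outgroup.

6. Verify that your four controls lie outside, as the evidence for this procedure is limited and neighbor joining may not always succeed. List the variants distinguishing each excluded isolate from all members, expecting perhaps only a few. Examine reads at any disagreements, especially indels, intergenic changes and tandem repeats.

Make the final decision with your epidemiologists, using food histories and melon traceback for both patients.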